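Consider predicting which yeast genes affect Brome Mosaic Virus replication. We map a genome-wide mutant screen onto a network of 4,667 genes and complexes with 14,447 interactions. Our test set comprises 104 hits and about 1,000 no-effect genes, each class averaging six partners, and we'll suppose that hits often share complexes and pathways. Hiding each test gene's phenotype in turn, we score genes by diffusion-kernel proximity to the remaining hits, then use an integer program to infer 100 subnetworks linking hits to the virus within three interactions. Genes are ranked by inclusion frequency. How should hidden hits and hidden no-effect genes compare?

I first ask what information remains once a gene's phenotype is hidden. If hits share complexes and pathways, a hidden hit will often still sit beside known hits and receive a high diffusion score. It is then more likely to be chosen for a short path to the virus. A hidden no-effect gene will usually have fewer such neighbours.

My main worry would be that the method simply rewards hubs, which collect diffusion score and make convenient connectors. To create a spurious separation, though, hits would need to be substantially better connected than no-effect genes. Both classes average six partners, so that bias should be small, even if a few hubs rank highly in each.

I also wonder whether the three-interaction limit and the preference for compact subnetworks will exclude real hits. They will exclude some, especially isolated hits or those far from any inferred contact with the virus, leaving ties at zero inclusion. But this would erase the difference only if clustered hits were hardly ever usable on those paths, which is unlikely when the paths are built to explain their neighbours. Because each phenotype is hidden before scoring, a gene cannot benefit from its own label.

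I expect hidden hits to be included more often and to rank higher on average than hidden no-effect genes, with considerable overlap. Precision at the top of the ranking should exceed the baseline of about 9% (104 of roughly 1,100), then decline towards it as recall increases. Hits in shared complexes should be recovered best, while isolated hits will often be missed.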